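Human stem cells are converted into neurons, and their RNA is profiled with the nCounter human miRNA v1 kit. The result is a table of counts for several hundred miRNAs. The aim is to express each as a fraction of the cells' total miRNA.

Counts require successful detection, and v1 can miss miR-124 even when it dominates. Losing a fraction f inflates all other shares by 1/(1 − f), so run miR-124 qPCR on the same RNA, however low its count.

Include at least two anchors, meaning miRNAs that both platforms measure well. Since each cycle roughly doubles the product, a Cq difference gives an abundance ratio:

Missing counts ≈ anchor counts × 2^(anchor Cq − miR-124 Cq).

If miR-124 was missed, average across anchors per sample, substitute, and recompute every share, labeling the estimate as qPCR-derived. Evidence for this failure is limited, so check the panel with synthetic miR-124.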